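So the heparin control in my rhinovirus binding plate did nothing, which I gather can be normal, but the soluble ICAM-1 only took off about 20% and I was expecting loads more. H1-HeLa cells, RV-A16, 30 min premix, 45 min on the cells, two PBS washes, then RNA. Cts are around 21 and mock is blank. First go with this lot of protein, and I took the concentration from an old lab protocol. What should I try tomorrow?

My best bet is too little active ICAM-1, so titrate it tomorrow. Monomeric soluble ICAM-1 binds rhinovirus fairly weakly, and a concentration that worked for a dimeric Fc fusion, or in an infectivity assay, can fall well short in a binding assay. Your 20% is only about 0.3 Ct, so it may be no inhibition at all. You're right about heparin, which isn't expected to block RV-A16.

First check that the protein is human, includes domain 1, and was reconstituted as you assumed. Then try 0, 1, 3, 10, 30 and 100 µg/mL in triplicate, using small volumes to save protein. Premix for an hour at 37°C, chill, and bind for 45 minutes at 4°C, keeping the ICAM-1 at that concentration on the cells. Warm premixing can also uncoat some virus, which is fine for a specificity control.

The next suspect is background, since a blank mock doesn't tell you how much virus sticks to plastic or survives two washes. Add virus to wells without cells, block with 1% BSA, and use four cold washes. Also pretreat some cells for 30 minutes with an anti-ICAM-1 antibody known to block rhinovirus, at around 10 µg/mL, alongside an isotype control. With Cts of 21, you have room to include a tenfold lower virus input too, which helps if the inoculum is soaking up the protein.

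If inhibition climbs with dose, use the lowest concentration on the plateau, ideally giving a shift of three Cts or more. If the antibody blocks but the protein doesn't, suspect the lot, and try another or an ICAM-1-Fc fusion. If the cell-free wells are within a couple of Cts of your samples, bind in suspension and change tubes for the last wash. Should neither blocker work despite low background, confirm the identity of the virus stock, because a minor-group rhinovirus would ignore both.

Meanwhile, the antibody alone is a perfectly good specificity control if it works.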